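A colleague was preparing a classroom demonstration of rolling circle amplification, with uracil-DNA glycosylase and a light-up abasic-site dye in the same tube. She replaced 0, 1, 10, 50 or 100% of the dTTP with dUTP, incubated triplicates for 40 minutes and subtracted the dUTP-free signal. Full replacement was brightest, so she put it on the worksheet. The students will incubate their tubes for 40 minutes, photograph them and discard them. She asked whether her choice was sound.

Her choice is sound. A brief pilot misleads when the real amplification continues for hours, because high dUTP fractions lead for roughly 100 minutes, while fractions below about 2% can finish brighter. That timing is approximate, but nothing here depends on it. The students stop at 40 minutes, exactly when she compared her tubes, so she has already ranked the mixtures at the moment that matters. She also used replicates and the proper blank. She should keep 100% dUTP and print the worksheet as it stands.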